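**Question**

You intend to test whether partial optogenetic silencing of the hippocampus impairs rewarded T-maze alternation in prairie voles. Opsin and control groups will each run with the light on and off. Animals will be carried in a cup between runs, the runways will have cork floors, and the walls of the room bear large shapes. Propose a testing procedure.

**Model answer**

The manipulation targets one source of information, while the score pools all sources. Spared ones can then pass for surviving function. In brain slices, for example, currents attributed to dopamine partly persist after its release is disrupted, because norepinephrine axons drive the same receptors.

Distinctive patches of cork could likewise guide an impaired vole, giving a false negative. Rats probably compensate this way, though voles need their own check.

Compare standard trials with trials that make all intramaze cues uninformative. Rotate a symmetrical cross unpredictably, by 90° or 180° either way, between sample and choice. Keep the start and blocked positions fixed in the room, and reward the location opposite the sample. Pretrain rotation for at least four sessions without silencing, equalise delays, and test whether the group-by-light effect grows with rotation.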